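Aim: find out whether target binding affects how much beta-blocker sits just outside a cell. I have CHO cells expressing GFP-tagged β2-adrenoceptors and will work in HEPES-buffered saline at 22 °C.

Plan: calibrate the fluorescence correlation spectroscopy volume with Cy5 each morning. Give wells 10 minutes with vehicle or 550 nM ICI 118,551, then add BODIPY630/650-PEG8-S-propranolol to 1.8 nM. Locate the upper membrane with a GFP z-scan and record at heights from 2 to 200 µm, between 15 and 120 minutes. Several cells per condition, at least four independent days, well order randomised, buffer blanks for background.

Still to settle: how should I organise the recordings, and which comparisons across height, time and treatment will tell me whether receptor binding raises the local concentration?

The antagonist is in roughly 300-fold excess over a lipophilic probe, so could it displace probe from the lipid as well as from receptors? Partitioning is not competition for a few sites, so what matters is whether enough antagonist enters the bilayer to alter it. With a rough partition coefficient of 1,000 to 10,000, 550 nM gives one molecule per few hundred to few thousand lipids, too little to change charge or packing much. That same concentration is hundreds of times its receptor Kd, so I can read a substantial ICI 118,551 effect as receptor blockade.

For each cell, I will record at 2, 5, 10, 20, 50, 100 and 200 µm, at about 15, 30, 60 and 120 minutes. I will stagger ligand additions to match timing between treatments, alternate the direction of the height series, and relocate the membrane before each series. Laser power and acquisition length stay fixed, with a few short reads per position. Background-corrected particle numbers and that morning's volume give the concentrations.

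Across height, I will compare each position with 200 µm in the same well, using this measured bulk value in preference to the nominal 1.8 nM. This shows whether there is enrichment and how far it extends. Across time, I will check whether it grows or levels off. The deciding comparison is the 2 µm to 200 µm ratio in vehicle versus antagonist, with 120 minutes chosen in advance as the primary time. Cells will be averaged within each day and log ratios compared with treatments paired by day, with absolute concentrations reported alongside.

If enrichment is greater with vehicle, and the difference fades with height, receptor binding raises the local concentration. Enrichment remaining under antagonist estimates the receptor-independent part, while matching profiles would mean no detectable receptor contribution.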